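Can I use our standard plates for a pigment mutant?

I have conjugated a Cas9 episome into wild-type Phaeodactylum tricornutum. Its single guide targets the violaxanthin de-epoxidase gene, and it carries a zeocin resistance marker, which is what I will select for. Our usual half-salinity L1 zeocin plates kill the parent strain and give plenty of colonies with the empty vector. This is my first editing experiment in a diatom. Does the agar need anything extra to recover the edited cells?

Most people would start with their established zeocin plates, and that is the right choice here.

The recipe does need changing when you disrupt adenine phosphoribosyltransferase (APT) and select on 10 µM 2-fluoroadenine. In that case, adding 5 µg/ml adenine brings back substantially more knockouts without spoiling selection. Your only guide targets a pigment gene, however, and your selective agent is zeocin. Your cells keep APT and never meet 2-fluoroadenine. There is no reason to expect the same benefit, and that much adenine is harmful to wild-type Phaeodactylum.

Follow your normal recovery period and spread the cells on the plates you already trust. Include untransformed cells to confirm killing and an empty-vector conjugation to confirm transfer. When colonies appear, restreak them, amplify the target region and sequence it. Zeocin resistance tells you that the marker arrived, so you still have to establish what happened to each allele. Primary colonies can contain a mixture of genotypes, so subclone promising ones before measuring their pigments.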